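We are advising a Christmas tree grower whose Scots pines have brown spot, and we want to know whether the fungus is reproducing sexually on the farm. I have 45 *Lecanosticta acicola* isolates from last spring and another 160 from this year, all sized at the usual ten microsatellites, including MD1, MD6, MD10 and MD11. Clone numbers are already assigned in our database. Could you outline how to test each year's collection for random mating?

Two of the four markers you name should come out before you test. MD11 maps inside MD1, and MD6 partly covers MD10, leaving eight independent loci at best. Overlapping markers remain associated however freely the fungus mates, which pushes the standardized index of association, r̄d, toward apparent clonality. Your larger collection is more likely to make that artifact significant, so you could even infer a change between years where none occurred.

1. From each pair, take the marker you score most confidently, breaking ties by completeness and then diversity. Use those two plus the other six in both years.
2. Assign fresh clone numbers from this set. The database numbers remain fine for simply tracking clones.
3. Make sure the genotype accumulation curve flattens, and then keep one isolate per genotype per year.
4. Run `ia(x, sample = 999)` in poppr for each year, reporting the clone-corrected result first and the uncorrected result beside it.
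5. Exchange the chosen markers for their partners to confirm that the conclusions agree.

Should association remain, check whether the farm holds several lineages before calling the population clonal.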